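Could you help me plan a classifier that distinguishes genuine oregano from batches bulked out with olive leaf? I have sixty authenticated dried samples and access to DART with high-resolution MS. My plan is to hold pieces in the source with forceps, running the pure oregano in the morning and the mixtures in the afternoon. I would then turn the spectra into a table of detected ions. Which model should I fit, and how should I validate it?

Collect the training spectra with each sample shut inside a filter-paper cone, and randomise the run order. Exposed leaves can burn and scatter particles into the inlet much as powders do. Accumulating residue would mark the afternoon spectra, and your model could learn that in place of adulteration. Paper confines the debris while allowing analytes out.

Fold a fresh 7 cm cellulose disc twice, tip 10 mg of well-mixed leaf into the apex and clamp it closed. Use a height stop to put every apex on the gas axis. Acquire positive ions for 30 seconds, initially with helium at 3 L/min and 350 °C and the grid at 50 V.

Weak markers suffer most from enclosure, so check in triplicate that those in your most dilute mixture exceed a signal-to-noise ratio of 3, then fix the settings. Intersperse empty cones, and clean the interface if plant ions persist.

Then exclude background ions and fit a penalised logistic regression. Keep each batch's replicates together during cross-validation, and test on new batches measured another day.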